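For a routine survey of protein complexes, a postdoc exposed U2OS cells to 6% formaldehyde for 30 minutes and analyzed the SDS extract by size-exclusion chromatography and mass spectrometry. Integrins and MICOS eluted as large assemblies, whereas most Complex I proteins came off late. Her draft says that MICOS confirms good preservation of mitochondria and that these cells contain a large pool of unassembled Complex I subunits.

The claim of an unassembled pool is premature. MICOS can survive this treatment while Complex I, which projects into the matrix, falls apart in SDS, probably for lack of crosslinks. Preservation must be shown for the matrix side itself. Divide apparent mass by monomer mass for both Complex I and 28S mitoribosomal proteins, and suspect the preparation if both give values near one. Since that explanation is still an inference, run a native extract too. If Complex I is intact there, use those profiles and withdraw the claim.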